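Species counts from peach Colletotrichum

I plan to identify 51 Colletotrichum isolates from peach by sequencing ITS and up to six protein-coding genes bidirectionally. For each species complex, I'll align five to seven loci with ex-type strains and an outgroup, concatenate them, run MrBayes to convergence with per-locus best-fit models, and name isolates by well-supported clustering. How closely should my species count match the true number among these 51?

Your count should match closely, and quite possibly exactly, under currently accepted species boundaries. ITS places isolates in their species complexes, the protein-coding loci separate species within them, and ex-type strains anchor the names.

Could choosing MrBayes and these substitution models change the count? Another method would have to move isolates between species clusters. Among such closely related sequences, there are few repeated substitutions for models to correct, so methods mostly disagree about weakly supported branches or the relationships between species. Rearranging those leaves well-supported groupings with ex-types intact. Maximum likelihood should therefore give essentially the same assignments, and you can name and count the species as planned.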